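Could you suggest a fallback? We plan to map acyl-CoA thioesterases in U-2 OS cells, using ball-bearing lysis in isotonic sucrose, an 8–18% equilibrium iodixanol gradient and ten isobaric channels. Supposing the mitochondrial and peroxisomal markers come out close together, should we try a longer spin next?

Your method lets particles travel until they stop at their own density. Once they have arrived, extra time cannot part them, however much they differ in other ways. Your organelles may band together despite differing in diameter, so a longer run would leave the thioesterases just as ambiguous. Pelleting speed, however, rises with diameter squared.

Look at the later principal components first, since the pair may separate there. If that isn't enough, try finely stepped differential centrifugation, which can resolve them better than this gradient in osteosarcoma cells, probably through size. Keep your gentle lysis, clear at 200 × g, and take nine pellets up to about 120,000 × g, plus the supernatant. Experience varies between laboratories, and pelleting followed by denser iodixanol works well in mouse liver, so blot a pilot for both organelles. Include an endoplasmic reticulum marker, because that compartment can follow peroxisomes through the pellets.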